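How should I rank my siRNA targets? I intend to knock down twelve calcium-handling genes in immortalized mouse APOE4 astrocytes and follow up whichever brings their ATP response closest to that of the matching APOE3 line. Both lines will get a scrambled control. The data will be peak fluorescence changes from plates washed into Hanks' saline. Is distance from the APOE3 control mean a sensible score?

It is, once you fix the reference. Within 2-5 minutes of losing serum, APOE3 peaks climb to APOE4 height, erasing a roughly 2.5-fold gap. In Hanks', your score would therefore favor knockdowns that do nothing, and a real correction would look like an overshoot. Run the plates in DMEM with 10% fetal bovine serum, including all washes and the ATP addition, since serum's lipoproteins keep the APOE3 response low. Treat any serum-free wells as their own experiment, and rank the twelve genes against the APOE3 control recorded in serum.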